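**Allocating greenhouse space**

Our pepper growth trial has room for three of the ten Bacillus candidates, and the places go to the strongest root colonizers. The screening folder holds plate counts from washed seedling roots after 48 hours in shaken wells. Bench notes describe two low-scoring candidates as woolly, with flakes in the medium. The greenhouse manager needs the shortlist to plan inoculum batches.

The woolly candidates may have left most of their biofilm in the wash, so postpone the shortlist.

1. Repeat with two gentle dips per root, because washing away every flake penalizes thick biofilms.
2. Photograph spares before and after dipping to reveal losses.
3. Shake each colonized seedling with a sterile partner in fresh medium for 48 hours, then plate the partner to measure spread.
4. Shortlist mainly on spread if rankings differ and losses are heavy, since direct counts are then minimums.

Neither measurement is known to predict pepper growth, which the greenhouse must test.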